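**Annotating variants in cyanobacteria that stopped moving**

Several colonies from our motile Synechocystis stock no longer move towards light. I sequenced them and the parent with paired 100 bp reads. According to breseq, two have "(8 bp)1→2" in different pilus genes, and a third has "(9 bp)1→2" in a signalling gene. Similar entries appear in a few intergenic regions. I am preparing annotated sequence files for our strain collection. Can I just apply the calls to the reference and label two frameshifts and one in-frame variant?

Files made that way could each be missing a kilobase or more. Synechocystis carries mobile insertion sequences, many of which leave a short direct repeat on either side of themselves. Sometimes that repeat is all that reaches the breseq table, probably because reads from inside the new copy align to older copies elsewhere. The lack of a mobile-element label does not clear a site.

Begin by listing all the new one-copy-to-two calls, keeping apart changes in homopolymers or existing repeats, which are usually slippage. Check their sizes against the target duplications of your strain's elements, for example in ISfinder. Where that information is missing, a size that recurs at unrelated positions is a useful clue. Mark matches as probable insertions, including your apparently in-frame variant.

Next, display soft-clipped bases and mates in an alignment viewer. If an element is present, reads approaching from the left enter one end of it and reads from the right enter the other. If the duplication is simply tandem, you will find both copies together in reads anchored in unique DNA on both sides.

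Then amplify the three motility loci, plus an example of any other duplication size, with the parent in neighbouring lanes. Place primers in unique flanks and set the extension for several kilobases, since some elements exceed 3 kb. Most add 0.5–2 kb, whereas a tandem repeat leaves the band almost unchanged. Sanger reads from both ends will establish which element it is, which way it faces and what repeats border it.

For confirmed sites, write the file as flank, target, element, target, flank. The locus grows by the element's length plus one target length. Annotate one insertion event, including its junctions, and call the gene interrupted. Label untested sites as inferred, because this shortcut has been checked only narrowly and true tandem duplications do occur.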